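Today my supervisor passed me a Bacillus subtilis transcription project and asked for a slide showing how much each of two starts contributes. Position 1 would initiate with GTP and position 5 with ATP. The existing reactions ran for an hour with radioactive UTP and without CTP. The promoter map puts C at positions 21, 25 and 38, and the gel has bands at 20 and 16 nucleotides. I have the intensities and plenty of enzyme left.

I cannot credit the 20-mer to position 1 yet. If the stop at 21 leaks, chains from position 5 will halt at 25 and also be 20 long. Measuring the intensities more carefully will never separate the two.

I will rerun under identical conditions using only γ-32P ATP to mark downstream 5′ ends, omitting phosphatase and adding a dead-enzyme control. That lane's long-to-short ratio, multiplied by the molar amount of 16-mer, tells me how much 20-mer to move into the downstream total. Meanwhile, my slide will show the upstream share as "at most this much, possibly none."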